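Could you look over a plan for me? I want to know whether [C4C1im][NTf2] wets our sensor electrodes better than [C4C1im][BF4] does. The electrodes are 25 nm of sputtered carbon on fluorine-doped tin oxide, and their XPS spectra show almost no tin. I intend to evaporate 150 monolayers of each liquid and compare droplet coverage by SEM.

Check the carbon after dosing, because the earlier XPS cannot show that it survives. Evaporated carbon on indium tin oxide can open under imidazolium liquids, judging from unquantified SEM images. Whether your combination does is unknown.

Inspect droplet gaps and coating edges at high magnification, alongside dosed bare oxide and a coated electrode handled identically without liquid. Look for oxide texture, and confirm suspect gaps by AFM step height. If both coated samples have openings, fix the coating or handling. If only the dosed one does, lower the dose and reimage. Compare the liquids away from edges, at one dose that leaves both coatings intact.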